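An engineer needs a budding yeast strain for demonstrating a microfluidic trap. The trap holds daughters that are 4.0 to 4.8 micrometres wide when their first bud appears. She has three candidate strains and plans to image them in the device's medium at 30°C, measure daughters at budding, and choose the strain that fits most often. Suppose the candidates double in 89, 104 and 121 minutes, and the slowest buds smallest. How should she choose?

**Question 1. When would ranking these strains by budding size be misleading?**

It would mislead if she used the ranking to infer how the strains regulate G1/S. Wild-type budding yeast daughters that start at one size take nearly the same average time to bud across media giving doubling times of 86–124 minutes. Those growing more slowly put on less volume during that time and are smaller at budding. A slow strain with ordinary timing can therefore resemble one that has lost a G1/S inhibitor. To investigate regulation, she would compare minutes from birth to budding among daughters of matching birth size, with volume gain as a cross-check.

**Question 2. Does that difficulty affect her choice?**

It does not, because her aim is a physical fit. The trap holds a cell of the right width whether that width comes from slow growth, small birth size or altered regulation. She is drawing no conclusion about the cause, so budding size is exactly the quantity she needs. Matching birth sizes would remove part of the size difference that matters to the device, and ranking by G1 minutes could favour a strain that slips straight through.

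**Question 3. What steps should she follow?**

She should grow each candidate in the medium and at the temperature intended for the device, as planned, because budding size depends on growth conditions. After calibrating the image scale, she should identify daughters and measure each one's width in the first frame that shows a bud, using the same outlining procedure for all strains.

For each strain, she then divides the number of daughters between 4.0 and 4.8 micrometres by the total measured. This fraction is more useful than the mean, since a broad distribution can be centred correctly while many cells miss the window. She should choose the strain with the largest fraction, even if it is the slowest grower.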